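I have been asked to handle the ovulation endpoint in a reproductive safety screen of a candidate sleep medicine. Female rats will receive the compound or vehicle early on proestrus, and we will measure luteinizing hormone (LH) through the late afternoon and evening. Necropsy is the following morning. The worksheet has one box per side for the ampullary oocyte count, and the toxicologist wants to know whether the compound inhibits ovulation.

A quick tally would label any rat that ovulated ahead of schedule as inhibited. Her oocytes could have left the ampulla before necropsy, and her LH could be flat throughout our sampling.

My worksheet therefore needs a column for location. I will remove each oviduct intact with its ovary and a little uterus, examine it in buffered saline, and check that vehicle rats have cumulus-enclosed oocytes in swollen ampullae. Wherever an ampulla is unswollen or empty, I will open the whole tube with fine needles and write down how many oocytes I find and where.

Ampullary oocytes will count as roughly on time, and those lower down as possibly early. A negative requires two fully searched, empty oviducts, so I must flag damaged ones. Even a negative rat might have ovulated later.

The evidence behind my concern is limited and comes from stressed mice, so I cannot assume a frequency for dosed rats. Location is also indirect, since a drug could alter transport. If oocytes turn up downstream, I will request an earlier necropsy in another cohort.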